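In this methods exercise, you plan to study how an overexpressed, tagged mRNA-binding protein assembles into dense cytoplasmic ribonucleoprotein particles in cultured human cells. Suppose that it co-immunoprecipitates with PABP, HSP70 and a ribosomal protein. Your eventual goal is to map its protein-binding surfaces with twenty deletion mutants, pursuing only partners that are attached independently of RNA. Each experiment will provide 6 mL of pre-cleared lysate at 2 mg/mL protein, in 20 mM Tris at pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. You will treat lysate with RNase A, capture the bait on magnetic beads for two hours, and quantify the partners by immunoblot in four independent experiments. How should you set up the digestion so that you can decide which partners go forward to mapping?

What would I normally do? I would split the lysate, add RNase A to half, and pursue partners that survive. That works only if survival means that any RNA bridge was cut.

Could the buffer stop the enzyme? No, RNase A needs no metal, tolerates Triton and protease inhibitors, and works at this pH. Is material limiting? I have 6 mL × 2 mg/mL = 12 mg, enough for three 4 mg arms.

Can RNase A cut every relevant bridge? It cleaves after pyrimidines, so it largely spares poly(A), exactly where PABP sits. Cutting the message body should release PABP from a distantly bound bait, but bait on or beside the tail could remain tethered. RNase I cuts after all four bases and works without divalent metal, so it addresses that gap.

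Could RNA survive even then? Dense particles may shield it, and ribosomes protect both their own RNA and short stretches of message. Degraded bulk RNA would not reassure me, because the fraction attached to the bait could be precisely the protected one. Four replicates would simply repeat that error, and I could spend twenty mutants mapping an RNA-binding surface. I therefore need to measure what remains on the beads.

What will I do, then? I will compare mock treatment, RNase A at 100 µg/mL, and RNase A plus RNase I, starting near 100 U/mL. All arms will get 30 minutes at 25 °C, followed by the two-hour cold capture with the enzymes still present. I will express each partner relative to recovered bait, since digestion may change bait solubility.

My one precaution is to pilot the doses while measuring bead-bound RNA, using a sensitive stained gel and an oligo(dT) blot against tag-only beads. I will increase digestion until RNA approaches background and partner recovery plateaus. Partners that persist above tag-only levels across the four experiments go forward, whereas persistence alongside protected RNA remains unresolved.

What do I expect? HSP70 will probably stay and PABP will probably fall. I am moderately confident of both, and least sure of the ribosomal protein.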